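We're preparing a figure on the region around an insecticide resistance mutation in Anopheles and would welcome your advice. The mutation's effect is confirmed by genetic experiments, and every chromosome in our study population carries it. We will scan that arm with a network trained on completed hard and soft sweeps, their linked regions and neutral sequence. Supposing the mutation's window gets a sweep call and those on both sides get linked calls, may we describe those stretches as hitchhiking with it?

Yes. A linked call deserves suspicion where a favored allele may be only partway to fixation, since the target itself can then receive that label. Labs have had differing results there, and you would want to challenge your network with simulated partial sweeps. Your target, however, is independently established and fixed. Its surroundings are exactly what the linked classes were trained to recognize.

Run the scan with your usual masks, plot class probabilities along the arm, and mark the mutation. Label the adjoining linked windows as the flanks of its sweep.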